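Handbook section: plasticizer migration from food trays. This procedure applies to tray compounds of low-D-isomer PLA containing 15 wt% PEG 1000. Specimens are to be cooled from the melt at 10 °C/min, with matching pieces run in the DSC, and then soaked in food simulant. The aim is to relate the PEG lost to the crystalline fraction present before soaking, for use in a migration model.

1. Expect α after cooling. This blend forms it despite the sub-100 °C peak and pre-melting exotherm that ordinarily indicate α′.
2. X-ray a cooled, unreheated specimen against neat PLA crystallized at 85 °C (α′) and 140 °C (α), because reheating can add crystals that need their own assignment.
3. If it matches α, integrate from the melt to T (°C) against the extrapolated melt baseline. Divide the heat per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g, since the α′ value would make the fraction about 30% too large in relative terms.
4. Enter that cooling fraction in the migration model.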